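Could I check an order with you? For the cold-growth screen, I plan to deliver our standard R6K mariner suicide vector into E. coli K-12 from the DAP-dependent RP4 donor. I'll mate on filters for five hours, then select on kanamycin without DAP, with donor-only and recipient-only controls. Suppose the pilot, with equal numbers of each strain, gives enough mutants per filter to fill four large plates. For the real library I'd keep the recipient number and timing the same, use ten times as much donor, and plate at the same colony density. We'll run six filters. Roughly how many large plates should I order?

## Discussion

At the pilot yield, six filters would fill 24 plates. Multiplying by ten to reach 240 assumes that donor supply limits the number of mutants, so that assumption needs examining.

RP4 transfer between E. coli strains on a filter is very efficient. With equal numbers packed together for five hours, most recipients should already touch a donor and have ample opportunity to receive the vector. Mutants can nevertheless be rare, because the R6K plasmid cannot replicate without Pir and only a small fraction of deliveries end in transposition. A low mutant frequency therefore does not show that many recipients went unmated. Extra donors might add some repeat deliveries, but they add no recipients, and they compete for nutrients and space. Heavy mating can also stress recipients, so the yield could even fall.

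An apparent increase could come from donor carryover, since the donor is kanamycin resistant, but omitting DAP should prevent it from forming colonies and the donor-only control tests this. Spontaneous resistance is covered by the recipient-only control. Sibling colonies produced by growth on the filter can inflate the count relative to independent insertions, although unchanged timing gives no reason for that to increase.

The expectation is thus a yield close to the pilot's, perhaps within about twofold in either direction. A tenfold gain is unlikely, though the precise response cannot be known from a single ratio. Plan on filling roughly 24 to 30 large plates, and order about 50 to cover controls and a modest gain. Before pouring them, titer one filter at the new ratio alongside one at equal numbers. If the library needs to be much larger, more filters with more recipients are the dependable way to get there.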